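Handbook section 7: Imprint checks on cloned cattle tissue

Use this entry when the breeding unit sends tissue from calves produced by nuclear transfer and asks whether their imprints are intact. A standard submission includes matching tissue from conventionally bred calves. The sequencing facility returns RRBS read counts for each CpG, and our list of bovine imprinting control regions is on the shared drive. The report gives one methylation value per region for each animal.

1. Compare clones and controls genome-wide, at CpGs with at least 20 reads in every animal. Filtering by the list first can remove most of a locus's signal, because listed edges are approximate.

2. Graph all covered sites, including those between intervals and 1–2 kb outside them. Never report "insufficient coverage" without doing this, since the reads may be just next door.

3. Join or lengthen intervals where adjoining CpGs are about half methylated in controls and sharply depleted across affected clones. Stop where that behaviour or the coverage stops, because nonimprinted sequence dilutes the result. Expect to leave most intervals alone.

4. Use the same final coordinates for every calf, averaging 100 × methylated/total reads across all sites passing the depth filter. Using only significant sites would overstate loss.

5. Record original and revised values and site counts. Controls should remain near 50%, and a drift suggests that unrelated DNA was included.

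6. Verify consequential changes in other animals or by allele-specific analysis. The supporting evidence is sparse and comes from mice, and boundaries fitted to one batch can exaggerate its loss.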